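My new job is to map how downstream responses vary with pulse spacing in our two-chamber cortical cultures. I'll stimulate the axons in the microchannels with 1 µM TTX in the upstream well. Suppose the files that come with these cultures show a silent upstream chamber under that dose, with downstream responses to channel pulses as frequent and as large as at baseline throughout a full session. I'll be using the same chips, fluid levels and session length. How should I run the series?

The standard move is to silence the upstream side with TTX, and its weakness is that it can take most downstream evoked responses with it. That happens in older, dense mouse hippocampal cultures on asymmetric chips, probably because the drug gets at the axons in the channels. A normal spontaneous rate downstream would not reassure me, since that survives the loss.

Our files, however, would show the very thing at risk: full responses to channel pulses with TTX present, for as long as I intend to record. The loss is therefore absent in this setup. Switching to CPP plus CNQX would fix nothing, and it would let intrinsic upstream spikes back in.

So I'll take my baseline, do a sham exchange and add the drug, keeping our usual fluid levels and dropping the first 20 minutes after each manipulation. I'll shuffle the order of the pulse spacings so that elapsed time doesn't masquerade as a spacing effect, and score every block in the same way. I'm staying with 1 µM TTX.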